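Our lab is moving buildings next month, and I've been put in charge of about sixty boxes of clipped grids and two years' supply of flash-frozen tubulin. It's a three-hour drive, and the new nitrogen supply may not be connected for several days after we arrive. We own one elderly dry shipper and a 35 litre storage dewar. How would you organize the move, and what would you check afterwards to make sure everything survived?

I would move the grids in the dry shipper and the tubulin on dry ice, and have a filled dewar waiting. Don't depend on the new supply: order a 160 to 180 litre low-pressure nitrogen cylinder to arrive beforehand, or arrange space with a neighbouring lab.

- Test the shipper now. Charge it for 24 hours, pour off the free liquid and weigh it daily for a week. Compare the loss with its specification, and borrow or rent another if it holds for less than several days. It must stay below about −150 °C to keep the ice safely vitreous.
- Inventory the boxes, check their lids under nitrogen and confirm that they fit, in pucks or vented tubes. Image two expendable grids and run a tubulin polymerization curve as baselines.
- Recharge the shipper the day before, drain it just before loading, and transfer with precooled tools. Strap it upright, ideally with a temperature logger.
- Bury the tubulin in 10 to 15 kg of dry ice in a vented foam box, with the tubes in sealed barrier bags to limit acidification by CO₂. On arrival, return it to nitrogen or an already cold −80 °C freezer.
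- Move the 35 litre dewar empty and refill it on arrival, unless a qualified carrier can take it full. Keep all cryogens out of the passenger compartment, never seal the vessels, and confirm the new room's ventilation and oxygen monitoring.

If the old building stays available, it is even better to leave everything there until the supply works. Either way, split irreplaceable samples between two trips or shippers.

Afterwards, read the logger and check the dewar level daily for a week, since outside frost or rapid loss suggests a damaged vacuum. Reimage the reference grids for new contamination and crystalline ice, seen as a sharp ring near 3.7 Å, and check clip rings before loading. Thaw a tubulin aliquot from each container, spin it cold and repeat the curve at the same concentration. Similar soluble recovery, lag and plateau mean it survived.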